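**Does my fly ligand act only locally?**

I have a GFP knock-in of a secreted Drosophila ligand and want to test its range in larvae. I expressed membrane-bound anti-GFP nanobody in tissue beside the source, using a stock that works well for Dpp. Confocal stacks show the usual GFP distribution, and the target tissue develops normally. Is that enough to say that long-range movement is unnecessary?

Your GFP distribution did not change, although a working trap should collect ligand on the expressing tissue. Success with Dpp does not guarantee capture of another GFP fusion, so range remains untested.

Try expressing your ligand's own receptor there, choosing the isoform that binds it. Verify accumulation on that tissue, then reduced uptake in targets matched for stage and distance from the source. This works for worm EGL-17 with EGL-15(5A), but needs checking for your ligand. Even that sink misplaces only about half the target cells, so a mild phenotype would not prove local action.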